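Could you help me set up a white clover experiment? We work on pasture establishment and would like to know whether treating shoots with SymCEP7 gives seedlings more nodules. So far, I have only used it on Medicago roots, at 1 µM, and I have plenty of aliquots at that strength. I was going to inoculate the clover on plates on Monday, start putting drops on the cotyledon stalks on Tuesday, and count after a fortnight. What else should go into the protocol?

Change the concentration first. On Medicago petioles, your 1 µM solution reduces and delays nodulation. Promotion occurs from 10 pM to 10 nM and is already lost at 100 nM. The likely reason for the shift is that the root endodermis keeps most peptide out, whereas shoot application gives readier access to the receptor, CRA2. Nobody knows why an excess inhibits. White clover shoots respond positively to 10 nM, but their inhibitory threshold is unknown, so you need your own curve.

1. Dilute your aliquots in tenfold steps to cover 1 µM down to 1 pM, and add a water control. Treat 10 nM as your positive control and pipette it carefully.

2. Raise about 24 seedlings per dose on sloping, nitrogen-free agar, keeping the shoots off the surface.

3. Move the first application to Monday, no later than inoculation. The susceptible stretch of root responds for only about two days, so Tuesday may be too late. Evidence on timing is thin, and an extra Tuesday group at 10 nM would let you check. Any root-treated group should start by the preceding Saturday.

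4. Put 10 µl on the cotyledon petioles when plants are four days old. Restore that volume daily for five days, without letting it run down.

5. Count at about one week as well as at 14 days, so that you can see delays. Then repeat with a fresh sowing.

6. Analyse dose as categories, comparing each with water in two-sided tests. A single rising or falling curve would obscure a switch from benefit to harm.

7. If counts are unchanged or lower, try weaker solutions before blaming uptake. To check the pathway, run Medicago wild type and cra2 alongside. Only the wild type should gain nodules at 10 nM and show increased shoot miR2111 precursor expression after 48 hours.

Measure the curve again before moving to pots or pasture.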